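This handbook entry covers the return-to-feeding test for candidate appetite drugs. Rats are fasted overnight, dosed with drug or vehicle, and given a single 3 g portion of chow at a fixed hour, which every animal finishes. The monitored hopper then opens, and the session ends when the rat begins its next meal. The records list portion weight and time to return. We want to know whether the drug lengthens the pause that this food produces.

Most people would divide the waiting time by the grams eaten and compare groups, and here that is sound. That ratio misleads when meals vary in size or sit on leftovers from earlier eating, which calls for reconstructing gut fullness and regressing intervals on it. These rats all eat the same amount from empty, so there is nothing to carry forward.

1. Measure from the end of the portion to the start of the next meal, using one meal criterion throughout, so that a brief nibble is treated alike in both groups.

2. Divide by 3 g if minutes per gram are wanted. A constant divisor changes the units and leaves the comparison intact.

3. Compare groups with a t-test, or a rank test for skewed times, because each rat contributes one independent observation. Report the difference with a confidence interval.

4. Describe the result as the delay after a 3 g meal in fasted rats. One portion size cannot separate baseline waiting from delay per gram, and fasted animals may behave differently from freely fed ones.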